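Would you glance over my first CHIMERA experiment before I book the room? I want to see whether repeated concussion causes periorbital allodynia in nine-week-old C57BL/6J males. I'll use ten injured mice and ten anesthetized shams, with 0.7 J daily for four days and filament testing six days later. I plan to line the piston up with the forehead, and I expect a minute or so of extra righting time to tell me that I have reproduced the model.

Move your target back to bregma. Impacts there lower periorbital thresholds by approximately 0.8 g, while the same blows about 5 mm forward leave them near sham at your test day. You would get your extra minute of righting time at either spot, so it could reassure you about mice that lack allodynia. Position every head using external landmarks, and ink the piston to confirm midline contact over bregma. Keep your energy and schedule, test blind, and let the threshold difference from sham decide whether you have reproduced the model.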